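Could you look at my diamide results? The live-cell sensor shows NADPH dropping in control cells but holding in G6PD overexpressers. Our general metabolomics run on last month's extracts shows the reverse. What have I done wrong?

Possibly nothing in the experiment itself. My best bet is that the extracts no longer reflect the NADPH in the cells. The sensor result is what extra G6PD should do, whereas a general prep and a month of storage are unreliable for this compound and can even give the wrong direction.

These are the causes I'd consider, likeliest first:

- NADPH changed during harvest or storage. Cells can recover within seconds of washing off diamide, enzymes can remain active in methanol, and drying or storage oxidizes NADPH. Your lines may also lose different amounts, for example if diamide leaves them with different levels of reduced glutathione. Look for weak peaks, scattered replicates and a low NADPH/NADP+ ratio even in untreated cells, though tight replicates don't exclude this bias. Only fresh extracts will fix this.
- The reversal arose in the run or processing. Check raw peaks, integration windows, injection order and normalization. If the reversal is clean, check for swapped labels too. Overexpressers should generally show more 6-phosphogluconate and better preserved reduced glutathione under diamide. If they do, suspect the NADPH measurement over the labels.
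- The conditions differed. Diamide responses change within minutes and depend on glucose and dose per cell, so match medium, density and timing.
- The sensor is misleading you. It may be saturated in the overexpressers or responding to pH. Run a nonbinding control, such as iNapc for iNap, and confirm that the signal falls with diamide in glucose-free medium.

Check the existing data first, then repeat both lines with and without diamide, with about five replicates and parallel wells for protein, at baseline, the sensor's lowest point and recovery. Aspirate without washing and immediately add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, about 500 µL per well of a six-well plate. After three minutes on ice, neutralize with 44 µL of 15% ammonium bicarbonate, spin and run that day without drying. Quantify NADPH and NADP+ by targeted LC-MS against fresh standards, ideally with labeled internal standards, and report both and their sum. Spike each separately at extraction into spare wells of both lines, with and without diamide, to check recovery and interconversion. If recovery differs by much less than your effect, trust this result over the general run.

If LC-MS time is short, an enzymatic cycling assay on fresh, separate acid and base extracts is a good fallback. Should a careful repeat still disagree, both could be right, since the sensor reads free NADPH in one compartment and extraction measures the whole-cell total.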